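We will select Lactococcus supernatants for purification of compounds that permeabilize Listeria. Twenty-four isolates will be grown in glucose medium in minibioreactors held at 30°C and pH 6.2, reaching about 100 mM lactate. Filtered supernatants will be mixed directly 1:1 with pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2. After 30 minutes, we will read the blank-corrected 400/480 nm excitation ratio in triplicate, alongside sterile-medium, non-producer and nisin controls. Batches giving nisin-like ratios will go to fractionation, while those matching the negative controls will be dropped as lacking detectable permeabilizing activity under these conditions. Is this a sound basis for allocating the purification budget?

The ratio reports cytoplasmic pH, so it indicates permeabilization only if intact Listeria hold their interior above the external pH and nothing else in the supernatant collapses that difference. Lactate is the obvious candidate for doing so. Mixing leaves about 50 mM, but with a pKa near 3.9, only about 0.2 mM is undissociated at pH 6.2. That may lower internal pH somewhat, yet is unlikely to mimic nisin. The non-producer supernatant would also reveal such an effect. Differences in sample acidity should be negligible, since the cultures and the strong MES buffer share the same pH.

Medium fluorescence and absorption could distort the ratio, particularly at 400 nm, but blank correction and the sterile and spent medium controls address that. Leakage of the reporter would expose it to pH 6.2 and so correctly register as damage. An unresponsive sensor culture would show up as poor separation between nisin and the negatives.

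False negatives could arise before the assay, because cationic bacteriocins can adsorb to producer cells near pH 6 and be removed by filtration. The nisin control would not detect that loss. However, lactococcal cultures controlled around this pH commonly leave readily measurable bacteriocin in solution, 100 mM lactate indicates substantial growth, and the samples are diluted only twofold. Partial adsorption is therefore unlikely to hide a supernatant worth purifying. Thirty minutes is also ample for typical pore formers. Slow or poorly expressed compounds could be missed, but the rejection is explicitly limited to detectable activity under these conditions, and the material tested is the material that would be fractionated.

This is very likely a sound basis for allocating the budget, and the screen can go ahead as planned.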